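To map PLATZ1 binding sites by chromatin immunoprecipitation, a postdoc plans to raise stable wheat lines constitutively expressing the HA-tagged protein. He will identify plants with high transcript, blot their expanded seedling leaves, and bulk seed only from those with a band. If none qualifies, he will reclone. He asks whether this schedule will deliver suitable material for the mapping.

This schedule could discard usable lines. Expanded seedling leaves make tagged PLATZ1, but the proteasome helps hold it below detection. Apices with their nodes, and stems beginning to elongate, give bands without inhibitor, possibly because the protein lasts longer there. He should blot four-leaf-stage apices with nodes beside leaves, with positive and nontransgenic controls, looking at 32 kDa. Before rejecting a line, he should also blot its leaf protoplasts after two and four hours with 50 µM MG132 or DMSO alone. He should then bulk the apex-positive lines and prepare chromatin from that tissue.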